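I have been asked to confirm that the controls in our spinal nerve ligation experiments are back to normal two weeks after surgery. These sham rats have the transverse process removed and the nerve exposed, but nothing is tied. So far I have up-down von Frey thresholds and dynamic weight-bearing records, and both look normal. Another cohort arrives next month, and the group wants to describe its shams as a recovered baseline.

Up-down testing stays near threshold and records only whether the paw withdraws. A sham could pass both our checks and still overreact to painful forces on the operated side. I need response intensity well above threshold, with unoperated rats for comparison.

1. I will test both hind paws before surgery and on day 14, with age-matched naive rats on the same schedule.
2. I will apply ascending plantar filaments from about 0.008 to 100 g, five times each and at least five seconds apart, continuing past withdrawal and noting passive lifting.
3. I will score 0 for nothing, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away, and 4 for licking or biting, then average per filament.
4. Threshold is the linearly interpolated force where the mean reaches 1.2. A fall indicates allodynia.
5. For each paw and session, I will integrate max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. The scale and limits stay fixed, which excludes previously innocuous forces.
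6. Hyperalgesia is endpoint area minus preoperative area, with negatives set to zero. Flooring raises even naive means, so I will also inspect signed differences.
7. I will compare operated-side scores across the three groups with Kruskal-Wallis and Dunn's tests, reporting threshold and weight bearing separately.

Ligated rats should score high, and opposite paws should show no excess. I can claim recovery only if the sham-naive confidence interval excludes a meaningful excess, judged from naive test-retest variability. If shams remain hyperalgesic, I will call them surgical controls or propose a four-week endpoint. I will collect naive tissue regardless.

The evidence is thin and labs disagree, so I must check this with our sex, strain and surgery. Small cohorts may miss it, scars prevent full blinding, and spontaneous and wound pain go unmeasured.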